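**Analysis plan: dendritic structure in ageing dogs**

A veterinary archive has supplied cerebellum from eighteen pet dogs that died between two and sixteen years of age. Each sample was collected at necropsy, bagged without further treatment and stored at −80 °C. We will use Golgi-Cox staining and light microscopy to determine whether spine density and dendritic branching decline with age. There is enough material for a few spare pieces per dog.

All study samples will be impregnated in an ice-water bath for 30 days. Unfixed brain undergoes rapid autolysis once thawed and warm, so conventional room-temperature incubation risks losing most of the stainable neurons and many spines. Warming a sparse preparation would worsen that loss.

1. We will prepare and chill 1% each of mercuric chloride, potassium dichromate and potassium chromate, using a fume hood and hazardous waste collection. We will avoid silver nitrate variants, which tend to label vessels in the cold.
2. Each sample will be thawed only until it can be trimmed to 3 mm, then immersed immediately.
3. Jars will stay sealed and dark, with the ice checked daily. If ice cannot be maintained, the whole series will be run at 4 °C.
4. Fresh, chilled solution will be supplied on days 1, 8, 15, 22 and 28.
5. Slabs will be removed on day 30, held in 30% sucrose for three days and cryosectioned at 100 µm.
6. Completion will be judged on spare pieces from spines and branching, because soma numbers plateau before filling is finished.
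7. An observer blind to age will record somata per field, spines per 100 µm and Sholl intersections, matching region, cell type and depth. Stained vessels, which are expected without perfusion, will be excluded.
8. Measurements will be averaged per dog and regressed on age.

The case for cold staining rests on limited human material, and its benefit in dogs is unmeasured. Before the main run, we will therefore stain adjacent spare pieces from the same dog on ice and at room temperature, and compare the same three measures.

We accept somewhat shorter visible dendrites in return for more cells and spines. Conclusions will be confined to proximal arbors, and missing distal branches will not be interpreted as an effect of age.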